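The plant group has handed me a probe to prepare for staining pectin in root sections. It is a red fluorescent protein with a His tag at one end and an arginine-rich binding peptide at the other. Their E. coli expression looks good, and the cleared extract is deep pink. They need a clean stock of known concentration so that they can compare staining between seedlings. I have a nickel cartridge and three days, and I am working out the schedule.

The pink extract tells me the probe is soluble, but I still have to catch it. The charge that should bind pectin also makes poor nickel capture likely, perhaps by hiding the tag. If I simply clear the DNA and hurry to the cartridge, I could pour much of my probe away.

I will therefore spend the first night on sarkosyl treatment. I will lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free inhibitors, bring the unspun lysate to 0.2% sarkosyl, and rotate it at room temperature for 15–18 hours. On day two I will spin, filter, load and wash, then elute along a gradient to 500 mM imidazole with 0.2% sarkosyl. Dialysis follows overnight.

That should give more and cleaner folded probe, though I cannot assume that experience with a few scaffolds transfers to this one. An untreated aliquot and a blot of the unbound fractions will show whether it helped. On day three I will check clipping, aggregation and brightness per mole before anyone compares roots.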